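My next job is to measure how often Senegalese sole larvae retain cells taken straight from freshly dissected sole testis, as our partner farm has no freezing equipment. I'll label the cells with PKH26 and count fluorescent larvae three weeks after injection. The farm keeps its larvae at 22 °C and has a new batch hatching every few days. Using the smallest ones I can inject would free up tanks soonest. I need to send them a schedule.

Tank space shouldn't decide the age. With thawed cells, sole take up donor cells best as metamorphosis starts, around day 10 and 5.2 mm at this temperature. About a quarter end up labelled, over twice the yield from day 6, 16 or 20. The best timing for fresh cells hasn't been established, so I'll check it, and the overlapping batches make that easy.

I'll make one labelled preparation and inject it on a single day into larvae before metamorphosis, at onset and late in the process. That keeps differences between dissections out of the comparison. Each group gets uninjected siblings as controls.

Three weeks later I'll fix in Carnoy's solution, score against the controls and calculate labelled larvae over larvae injected, with survival noted separately. I'll also section a few. Equal rates, or label outside the gonad, would send me back to cell quality and scoring. Otherwise I'll adopt the top stage with label inside the gonad.

I'll ask for all three stages, and if the farm can spare only one, I'll take larvae at onset.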